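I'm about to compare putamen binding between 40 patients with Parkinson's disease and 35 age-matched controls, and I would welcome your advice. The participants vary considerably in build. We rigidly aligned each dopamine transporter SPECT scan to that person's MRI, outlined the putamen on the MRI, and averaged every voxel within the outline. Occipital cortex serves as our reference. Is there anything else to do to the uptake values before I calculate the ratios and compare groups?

The usual uptake ratio has a flaw when it comes from a fixed number of hottest voxels after affine normalization. Small heads acquire oversized striata and read too high, so the count needs multiplying by the affine determinant to the power 0.6.

Your rigid alignment changes no volumes, and you average each person's entire putamen, so that mechanism is absent. Proceed as planned. Calculate (putamen mean / occipital mean) − 1 for each side, inspect the alignments as you normally would, and compare the groups with your intended covariates.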